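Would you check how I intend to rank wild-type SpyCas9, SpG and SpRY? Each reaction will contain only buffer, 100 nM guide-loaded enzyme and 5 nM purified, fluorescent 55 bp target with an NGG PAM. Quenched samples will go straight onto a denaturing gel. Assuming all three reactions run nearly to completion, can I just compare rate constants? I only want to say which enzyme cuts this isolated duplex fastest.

Yes, rate constants will answer that question.

They become misleading when reactions level off at different heights. This can happen with abundant background DNA: sheared salmon DNA can leave wild-type with a fast rate like that in plasmid but a much lower yield, and it takes SpG and SpRY from slow cleavage to none detectable. Your tubes contain no DNA besides the target, and with every reaction approaching completion there is no plateau difference for the rates to conceal. Your conclusion is also confined to the isolated duplex, so you need no competitor series.

I would proceed as follows.

1. Load all three proteins with the same guide preparation, and equilibrate enzyme and target at the same temperature in the same buffer.
2. Start every reaction in the same way. Take a zero sample, then quench aliquots in EDTA and formamide at about 5, 10, 20 and 40 seconds and 1.5, 5, 15 and 60 minutes, continuing if a curve is still rising. If most cutting precedes the first sample, use a quench-flow instrument.
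3. Heat the samples, run the gel, and divide product signal by product plus uncut signal in each lane.
4. Fit f(t) = A[1 − exp(−kt)]. The fitted A should lie near one, as you expect. If the residuals clearly call for a second phase, add it and compare the overall half-times as well.
5. Repeat with at least three independently assembled sets of reactions, and calculate the mean rate and its uncertainty for each enzyme.
6. Divide each variant's rate by the wild-type rate, treating differences within the experimental uncertainty as ties.

State the enzyme concentration, guide, PAM, buffer and temperature in the legend. Then rank the three enzymes by their observed rate constants for cleavage of this duplex without background DNA.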